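A virologist using a green fluorescent reporter virus would naturally assume that more infection means more green. Yet when the virus fuses and kills cultured cells, the dying ones go dark, some while still attached. The worst-hit wells can look mildly infected, and a drug's benefit can be hidden. More generally, a signal that depends on a cell's condition is a poor way to find cells in bad condition.

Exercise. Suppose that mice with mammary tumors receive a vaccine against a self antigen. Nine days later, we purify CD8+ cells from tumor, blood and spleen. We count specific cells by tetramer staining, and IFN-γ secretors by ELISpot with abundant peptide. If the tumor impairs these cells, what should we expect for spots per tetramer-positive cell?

Solution. It is tempting to predict a drop. But the reference count comes from a signal that impairment might itself reduce, and then the affected cells disappear from the reference. Tetramer staining is our green fluorescence. A cell that fails to bind it might still secrete enough to make a spot, so the ratio could hold steady or rise, falsely suggesting that the tumor does no harm.

In recently vaccinated mouse melanoma, tetramer detection can indeed suffer more than intracellular IFN-γ positivity, probably because it requires denser or higher-affinity receptors. For another tumor and assay, this needs checking.

Do not read spots per tetramer-positive cell as a functional fraction. Split tumor and blood between tetramer and intracellular IFN-γ staining after five hours with 1 µg/mL peptide. Fewer tetramer-positive cells than responders, in tumor alone, would support undercounting. Seek the impairment in tenfold peptide titrations, IFN-γ intensity and CD107a exposure, each compared with spleen.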